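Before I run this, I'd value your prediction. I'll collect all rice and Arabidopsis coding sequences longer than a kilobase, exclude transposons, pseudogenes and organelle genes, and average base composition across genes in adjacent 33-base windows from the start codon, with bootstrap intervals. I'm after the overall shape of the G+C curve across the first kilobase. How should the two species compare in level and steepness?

A 33-base window holds exactly eleven codons, so each point samples the three codon positions equally, and you get about thirty points across the kilobase. Every gene contributes to every window, and with thousands of genes the bootstrap intervals will be narrow.

Could that window choice shape the curve? It will blur details a few codons wide, such as those just after the ATG, but the trend you want extends over hundreds of bases. Halving or doubling the width would trace essentially the same curve, and both species get identical treatment.

What sets the shape is that many grass genes have very GC-rich 5′ ends, especially at third codon positions, while Arabidopsis has only a weak gradient. I'd expect rice to peak at roughly 60 to 65% G+C within the first couple of hundred bases, then fall steadily to around 50% by one kilobase. Arabidopsis should begin at roughly 45 to 48% and ease down to about 43 or 44%. Rice will be higher throughout and several times steeper, with the gap narrowing downstream.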